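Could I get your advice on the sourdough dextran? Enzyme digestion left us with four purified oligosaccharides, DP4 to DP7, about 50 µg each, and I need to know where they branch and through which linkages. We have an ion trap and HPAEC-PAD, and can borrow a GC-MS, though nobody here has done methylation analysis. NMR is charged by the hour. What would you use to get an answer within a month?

I'd use sodium adduct MSn to locate the branches, backed by a few hours of proton NMR for the linkage types. Learning methylation analysis on 50 µg risks the samples, and it wouldn't tell you where along the chain the branches sit.

1. In week one, check purity by HPAEC-PAD with under 1 µg each, since mixed isomers confuse MSn. Compare with published dextranase product profiles.
2. Run NMR next, because the sample is recoverable. Ask for a cryoprobe, a microtube and about an hour each in D2O. Anomeric signals near 4.97 ppm indicate alpha-1,6, those near 5.3 suggest alpha-1,3 (alpha-1,4 lies close), and 5.1 to 5.2 suggests alpha-1,2. Don't count the reducing end near 5.24.
3. In weeks two and three, infuse about 10 µM in 50% methanol with 100 µM sodium chloride, selecting m/z 689, 851, 1013 and 1175. Step down through the glycosidic fragments, reading cross-ring losses at each stage. Losses of 60, 90 and 120 together indicate 1,6. For the other linkages, require one loss at least five times each of the others: 90 for 1,3, 60 for 1,4 and 120 for 1,2. Calibrate with isomaltose, nigerose, maltose and kojibiose.

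A 6-linked residue can modestly favor loss of 90 just after losing its 3-linked branch, so that alone needn't mean 1,3 or a mixture. This is less certain for glucose than for mannose, so where possible remove the branch first and expose that residue's reducing end last, checking that 60 then leads.

Start with DP4, since the larger ones probably extend it. Labeling the reducing end with oxygen-18 water helps distinguish fragments of equal mass. Keep week four for anything ambiguous, most likely DP7, and scale up the digest now to get about 1 mg for 2D NMR.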